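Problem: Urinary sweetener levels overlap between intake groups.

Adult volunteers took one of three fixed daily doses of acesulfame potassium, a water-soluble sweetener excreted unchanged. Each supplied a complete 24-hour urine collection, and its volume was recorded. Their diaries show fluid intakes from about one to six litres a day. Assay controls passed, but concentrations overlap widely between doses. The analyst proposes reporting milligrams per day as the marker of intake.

Go ahead with milligrams per day. Multiplying by volume can disappoint in uniformly housed animals with full-day collections, where dilution is probably small already and measured volume contributes its own error. These volunteers, however, differ about sixfold in how much they drink. Collecting for a whole day does not erase that difference, and the same excreted mass will appear at very different concentrations.

To fix the problem, multiply each concentration in milligrams per litre by that person's 24-hour volume in litres. For example, 40 milligrams per litre in one litre and 10 milligrams per litre in four litres both represent 40 milligrams. Concentration alone would suggest a fourfold difference where daily excretion is identical.

Plot the daily amounts against assigned dose, fit the relationship and inspect the separation between neighbouring groups as usual. Report the volumes alongside the amounts. If an individual still stands out, check the units, the dosing record and the diary for other foods or drinks containing the sweetener.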